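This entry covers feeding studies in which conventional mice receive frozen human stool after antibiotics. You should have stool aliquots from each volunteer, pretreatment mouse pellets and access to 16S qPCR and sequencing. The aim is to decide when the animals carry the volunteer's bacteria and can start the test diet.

1. Sequence the stool and pretreatment pellets to identify variants that distinguish donor from recipient. Native bacteria can survive antibiotics, so you must follow both sets.
2. Pilot each donor and recipient combination for four weeks. Even between mouse colonies, a transfer can work one way and fail the other.
3. Include untreated and antibiotics-only mice, which show the original community and its unaided recovery.
4. After one day on plain water, gavage on two consecutive days. Co-housing can make Jackson mice resemble Taconic donors in about a day, but it requires live mouse donors.
5. Allow at least a week. A diet begun on day three would probably act on an incomplete community. This timing comes from transfers between mice, so check it in your pilot.
6. Start the diet only when sequencing shows that donor variants have established and few native ones remain. Never approve animals on total 16S copies, which can return to normal within days without any transfer.
7. Keep sampling weekly, because the native community may return.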